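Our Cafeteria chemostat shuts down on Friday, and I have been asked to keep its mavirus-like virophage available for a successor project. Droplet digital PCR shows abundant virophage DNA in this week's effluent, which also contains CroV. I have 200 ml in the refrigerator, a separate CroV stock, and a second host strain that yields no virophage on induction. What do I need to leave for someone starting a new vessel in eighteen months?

Freezing effluent is tempting, but free particles reportedly lose infectivity that way, and digital PCR would still count their DNA. The vessel's own cells might release a different mixture at each induction. I need frozen clones with the virophage integrated.

1. I will filter the effluent twice at 0.22 µm, since one pass leaves CroV, and use it within two weeks, keeping it at 4 °C.
2. I will give the second strain several doses without CroV, which would kill the cells. For a week, I will transfer 1 ml into 20 ml of fresh medium every second day.
3. I will assay washed cells for polymerase B, because integrase also occurs in inactive remnants. Dividing its concentration by the host genome concentration, obtained from a reference gene, gives copies per genome. I want 0.1–0.3, meaning roughly 10–26% carriers if integrations are independent, mostly with single copies.
4. I will seed several plates at 0.3 cells per 200 µl well and screen after a week, expecting a few positives per plate.
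5. I will cryopreserve positives and unmodified host by a tested protocol. Someone must keep CroV at 4 °C and renew it every few months.
6. For recovery, I will expand thawed carriers and infect 7 × 10⁵ cells/ml with CroV at a multiplicity of 0.01–0.1. Once at least 90% die, I will filter twice and count DNase-resistant genomes, which can overstate infectious particles five- to tenfold.
7. Expecting little, I will amplify once in unmodified host with CroV at multiplicity 0.1 and virophage at 0.01 or less, since excess virophage inhibits the CroV it needs. I will harvest likewise and refrigerate for up to two weeks.

The freezing damage is poorly documented, as is recovery after years. Before handover, I will therefore take one vial through replicate inductions, alongside CroV-infected unmodified host, confirm that multiplication requires CroV, and sequence the product, since each clone usually captures just one variant.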